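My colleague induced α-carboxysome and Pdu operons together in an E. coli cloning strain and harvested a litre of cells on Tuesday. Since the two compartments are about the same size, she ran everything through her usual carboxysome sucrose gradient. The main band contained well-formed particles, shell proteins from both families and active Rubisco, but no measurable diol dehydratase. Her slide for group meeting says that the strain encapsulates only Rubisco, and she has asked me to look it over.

The slide claims more than the gradient shows. A carboxysome purification can miss dehydratase-filled particles of the same size, and her Pdu shell signal could come from proteins incorporated into carboxysomes. She should regrow the strain, halve the culture before lysis, run the established carboxysome and Pdu protocols separately without modification, and measure both activities in both products. Because this selectivity is documented in only one other host, single-operon controls should accompany each protocol. For now, she can say only that dehydratase activity was undetectable in her carboxysome preparation.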